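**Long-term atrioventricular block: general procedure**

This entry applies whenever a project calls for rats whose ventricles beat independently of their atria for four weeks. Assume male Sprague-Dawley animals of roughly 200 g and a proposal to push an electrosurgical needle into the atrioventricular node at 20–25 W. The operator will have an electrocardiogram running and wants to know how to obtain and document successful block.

Scoring success from the first tracing would count animals that never survive to be studied. In these rats, a buried needle often sticks and produces lethal bleeding.

1. Fit a blunt, polished 0.8 mm tip, because surface treatment blocks most for four weeks. Roughly one in ten still dies.
2. Provide anesthesia, ventilation and analgesia, open the right chest, and retract the auricle to reveal the fat pad by the aortic root.
3. Set the tip between pad and aorta without puncturing muscle or contacting the vessel, since either risks hemorrhage.
4. Coagulate for 5 seconds at 20 W. Repeat just once if block is absent a minute later.
5. Observe for two hours, and record at one, two and four weeks to establish persistence.
6. Begin with a small approved series, scoring bleeding deaths and lasting block among all operated rats. Experience varies by laboratory, and needles do work in some.

A trainee asks, "Do we actually know why they bleed?" The stuck needle probably rips muscle as it comes out, but that explanation is unconfirmed. Lasting block needs no penetration either way, so start on the surface.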